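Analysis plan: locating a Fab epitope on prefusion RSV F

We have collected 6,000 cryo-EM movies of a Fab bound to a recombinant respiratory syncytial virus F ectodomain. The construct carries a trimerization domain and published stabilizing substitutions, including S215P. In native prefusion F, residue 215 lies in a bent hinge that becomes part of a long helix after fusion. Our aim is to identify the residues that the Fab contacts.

We will use the stabilized construct as supplied. A proline can trap an intermediate when it interrupts a helix that must also be straight before fusion, as H516P does in HSV-1 gB. Here the hinge is already bent in the desired state, so S215P accommodates that state and opposes refolding. No redesign is needed.

After motion and CTF correction, we will pick particles, perform routine 2D and 3D classification, and refine the complex. We will then fit a prefusion F model, build the interface and report residues within 4 Å of the Fab.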